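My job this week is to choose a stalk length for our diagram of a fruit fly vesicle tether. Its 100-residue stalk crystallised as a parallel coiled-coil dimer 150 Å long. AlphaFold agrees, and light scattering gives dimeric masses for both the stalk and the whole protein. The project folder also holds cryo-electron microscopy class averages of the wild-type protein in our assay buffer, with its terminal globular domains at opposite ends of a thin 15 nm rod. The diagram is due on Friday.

What could make 150 Å the wrong number? The danger with helical dimers comes when the only support is a crystal, a prediction and a mass. The first two can settle on the same alternative packing, while the third cannot tell straight chains from hairpins bundled in pairs. In that position I would measure length and cross-sectional radius by size-exclusion-coupled X-ray scattering, since the true reach might be only half as great.

Here, though, the shape has already been seen outside a lattice. The class averages come from wild-type molecules frozen in our own buffer, and the rod between the end domains is 15 nm, or 150 Å. That matches both the crystal and the expectation for 100 continuously helical residues at 1.5 Å each. Hairpins would give a thick stalk of about 75 Å and bring each chain's two ends together, which is plainly not the arrangement in the images.

I will use the crystal coordinates, draw the stalk at 150 Å and cite the microscopy in the legend. The figure needs no further experiment.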